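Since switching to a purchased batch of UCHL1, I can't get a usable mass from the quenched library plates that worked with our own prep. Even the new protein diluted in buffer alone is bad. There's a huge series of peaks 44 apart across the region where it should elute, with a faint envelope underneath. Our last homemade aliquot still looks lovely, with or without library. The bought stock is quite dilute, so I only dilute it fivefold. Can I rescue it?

Probably, yes. Peaks 44 apart mean PEG or a PEG-based detergent such as Tween or Triton, almost certainly from the supplier's formulation.

1. Ask what's in it and whether they can supply it detergent-free.
2. Meanwhile, try anion exchange on a small portion. Bind in low-salt Tris at pH 8, wash with at least 20 column volumes, and elute in a small volume with about 300 mM NaCl. Affinity capture also works if it's tagged.
3. Alternatively, use a detergent-removal spin column, though it may miss free PEG. Avoid dialysis and spin concentrators, which retain micelles.
4. Flush the LC until blanks are clean, then compare with your homemade protein, checking that a known hit still labels.

If recovery is poor, make another prep, keeping that last aliquot as your reference.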